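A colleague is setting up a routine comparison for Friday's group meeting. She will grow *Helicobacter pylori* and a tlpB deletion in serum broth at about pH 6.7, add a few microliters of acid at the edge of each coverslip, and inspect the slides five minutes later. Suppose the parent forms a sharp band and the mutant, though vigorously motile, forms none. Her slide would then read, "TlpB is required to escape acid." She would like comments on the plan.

The five-minute wait after a single dose is what stands out, because escape happens in seconds. A tlpB deletion gives no band in this sort of test, yet swims promptly away from an acid point source at this pH. Her slide would therefore be wrong even with flawless banding data. The likely reason is that the dose exhausts the buffer and turns the entire preparation acidic before she looks.

She should lower a needle holding 100 mM HCl, at a starting pressure of 30 hPa, into culture at 37°C. Each movie should cover 5 seconds before entry and 20 seconds after, at 30 frames per second. She can then count swimming tracks per six frames relative to the starting count, over three to five movies per strain. Parent and mutant should both mostly vacate the field in about 10 seconds.

Her panel is also too small, since receptor redundancy lets every single knockout escape. I recommend that she drop the proposed claim and film the other singles, ΔcheW and the doubles alongside her pair, starting with ΔtlpA ΔtlpD.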